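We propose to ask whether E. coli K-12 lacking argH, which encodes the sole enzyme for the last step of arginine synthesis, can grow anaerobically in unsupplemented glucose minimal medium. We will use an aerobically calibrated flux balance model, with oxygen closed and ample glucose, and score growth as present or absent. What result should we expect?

Review. This carries a calibration into new conditions, which can mislead, much as guide placements borrowed from one RNA editor can fail with another. Aerobic ATP maintenance, about 70 mmol/gDW/h in fast growth, can overcharge fermenting cells, whose total is a nearly constant 20. Evidence is mixed, so anyone predicting growth rates should check it.

But that error matters only when the answer depends on the energy budget. This mutant can neither make arginine nor obtain it from the medium, and no spare ATP changes that. Keep the existing maintenance values, delete the reaction, and expect no growth.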